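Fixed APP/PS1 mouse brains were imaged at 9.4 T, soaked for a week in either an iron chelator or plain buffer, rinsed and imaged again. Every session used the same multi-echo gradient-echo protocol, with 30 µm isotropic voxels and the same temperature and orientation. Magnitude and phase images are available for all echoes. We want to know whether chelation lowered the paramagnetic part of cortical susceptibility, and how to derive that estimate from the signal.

A voxel's signal sums contributions from all the water within it. Paramagnetic and diamagnetic sources perturb the field with opposite signs, so inverting the phase gives their net susceptibility. Both kinds also spread the local frequencies and hasten magnitude decay. DECOMPOSE-QSM uses this joint behaviour across echoes to estimate a positive component, PCS, and a negative one, DCS, with χ ≈ PCS + DCS.

These estimates depend on voxel width h as well as on tissue, so write measured PCS as P + b(h), where b is the resolution bias. A difference between scans is then

ΔPCS = ΔP + b(h₂) − b(h₁).

The bias terms matter when the widths differ. In fixed amyloid mouse cortex, moving from 30 to 90 µm raises mean PCS while lowering |DCS|, which resembles added iron, although simple cancellation would predict that both shrink.

Here, the same brains were scanned at 30 µm both times. There is no change in voxel size to produce a difference, so the ordinary paired analysis is right and needs no resampling.

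1. Denoise the complex data and retain the same echoes throughout, at about 3–15 ms.
2. Apply identical unwrapping, background removal, per-echo inversion and decomposition to every scan.
3. Average each component over matched cortical regions, leaving out vessels and artifacts.
4. Confirm that PCS plus signed DCS approximates echo-averaged susceptibility, which checks consistency without proving the split.
5. Calculate ΔPCS = PCS(after) − PCS(before) for each brain.
6. Estimate the effect as mean ΔPCS(chelator) − mean ΔPCS(buffer), with a confidence interval that treats brains as the replicates. The subtraction removes changes due to soaking alone.

An interval wholly below zero supports a loss of paramagnetic material through chelation. Since PCS is not specific to iron, confirm its identity by staining.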